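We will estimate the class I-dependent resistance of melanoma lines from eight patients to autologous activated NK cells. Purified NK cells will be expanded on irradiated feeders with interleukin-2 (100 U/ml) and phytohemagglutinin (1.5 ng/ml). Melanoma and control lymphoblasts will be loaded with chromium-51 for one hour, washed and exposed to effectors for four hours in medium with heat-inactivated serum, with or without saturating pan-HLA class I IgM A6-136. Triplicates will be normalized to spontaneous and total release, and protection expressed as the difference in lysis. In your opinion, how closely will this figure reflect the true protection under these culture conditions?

I need the antibody to remove class I inhibition without causing lysis by another route. An IgG coating the targets could engage CD16 and add antibody-dependent killing, but A6-136 is an IgM and does not engage that receptor. IgM fixes complement efficiently, yet the serum is heat-inactivated, so that route is closed too. With saturating antibody, I also expect little inhibition to remain through incomplete masking.

Next I wonder whether phytohemagglutinin could carry over and bridge effectors to targets. Lectin-dependent killing generally needs concentrations around a microgram per millilitre. The stated 1.5 ng/ml is hundreds of times lower even before dilution during expansion, so I can dismiss it. Interleukin-2 does increase killing capacity, but activated cells retain inhibitory KIR and NKG2A function, and activated cells are the stated subject of the measurement.

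That leaves the scale of the assay. If a line is already lysed at 70% without antibody, blockade has little room to add more, and the difference will understate the strength of inhibition. Conversely, a line with few activating ligands may show little gain despite abundant class I. These limits matter mainly at the extremes, which will be visible in the raw lysis values. An effector-to-target ratio below the plateau deals with the first, while restored killing of the lymphoblasts shows that blockade works when a melanoma fails to respond.

I therefore expect the difference to reflect class I-dependent protection closely under these conditions, with no substantial systematic inflation and ordinary assay uncertainty of roughly five to ten percentage points. I would report it for each patient as lysis with antibody minus lysis without, giving both values and the effector-to-target ratio. It measures the net protection that class I gives that cultured line against its autologous activated NK cells over four hours.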